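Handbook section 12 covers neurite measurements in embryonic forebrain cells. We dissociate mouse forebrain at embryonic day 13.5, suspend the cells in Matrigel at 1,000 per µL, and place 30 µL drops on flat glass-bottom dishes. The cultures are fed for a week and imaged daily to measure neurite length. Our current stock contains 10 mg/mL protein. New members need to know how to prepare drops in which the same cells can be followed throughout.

Use a conventional firm gel. A lean mix of 1 part Matrigel to 4 parts medium suits densely packed fetal cells in small cortical cavities, where richer mixes can leave gaps against the host. Even there, results differ between labs and need a local pilot. Our sparse drops stand on glass, with no walls to support them and no host border to meet.

1. Thaw the stock on ice and chill the tips, because warmth starts gelation.
2. Mix 3 parts Matrigel with 1 part cold suspension at 4,000 cells/µL. This gives the intended density and 7.5 mg/mL protein, comfortably above the usual 3-4 mg/mL minimum. The matrix alone must hold the drop's shape.
3. Pipette 30 µL onto dry, warm glass, since wet surfaces let drops spread.
4. Incubate at 37 °C for 30 minutes so that the whole drop sets.
5. Run warm medium down the dish wall to avoid dislodging the gel.
6. Inspect a trial dish after its first feed, because lots vary. If the drops slump, raise the Matrigel fraction.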